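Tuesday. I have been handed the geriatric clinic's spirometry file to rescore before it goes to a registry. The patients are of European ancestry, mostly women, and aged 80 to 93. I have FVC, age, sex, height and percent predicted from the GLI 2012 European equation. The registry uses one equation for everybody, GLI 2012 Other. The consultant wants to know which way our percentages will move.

Could these ages reverse the usual gain? They could with GLI 2023, whose refitted curve apparently absorbs an ancestry mix that shifts with age, passing European FVC predictions near 78 in women and 91 in men. But the registry wants 2012 Other, which shares the European age curve at a lower level, so the two cannot cross.

I will simply multiply each percentage by European prediction / Other prediction. I can tell the consultant that everyone's value will rise, by a fixed proportion within each sex.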